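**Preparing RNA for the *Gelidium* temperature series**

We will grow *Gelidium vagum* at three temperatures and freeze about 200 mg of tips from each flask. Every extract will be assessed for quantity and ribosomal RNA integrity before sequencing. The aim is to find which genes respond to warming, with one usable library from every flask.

A hurried CTAB and lithium chloride extraction would make these tips seem poor in RNA, because it sacrifices roughly three quarters of the obtainable yield or more.

1. Lyse frozen powder in phenol-free guanidine buffer, since phenol-based QIAzol gives poorer integrity.
2. Purify on a silica column. This route recovers more RNA than CTAB, in better condition, although the reason is uncertain.
3. Add DNase as a precaution against genomic DNA.
4. Choose afresh when changing species, because the benefit may not transfer. Try columns first for agar producers, use CTAB for browns, and compare both otherwise.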